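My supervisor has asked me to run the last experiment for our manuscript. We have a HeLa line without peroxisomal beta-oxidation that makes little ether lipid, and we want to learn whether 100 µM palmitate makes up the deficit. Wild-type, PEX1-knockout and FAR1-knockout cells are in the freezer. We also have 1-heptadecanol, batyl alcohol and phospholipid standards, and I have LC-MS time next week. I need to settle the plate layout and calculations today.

The decision that matters most is to keep phosphatidylethanolamine (PE) apart from phosphatidylcholine (PC). With palmitate, mutant ether PE can recover almost completely while ether PC stays put, and wild-type ether PC drops considerably. Reading only PC would hide a rescue. Combining them would mute the fold change and lower the wild-type level I am aiming for.

1. I will plate mutant and wild type with and without palmitate, giving each condition either 40 µM heptadecanol or matched vehicle for 24 hours.
2. I will include PEX1 knockouts, which should make almost nothing. FAR1 knockouts cannot serve that purpose, because the label bypasses FAR1.
3. I will measure protein and add PE(14:0/14:0) and PC(14:0/14:0) before extraction.
4. My deciding marker will be PE(O-39:7), with PC(O-37:4) reported separately. Both must be abundant and climb with labeling time. Failing that, I will choose among O-37:4, O-37:5, O-39:6 and O-39:7. Odd-chain diacyl lipids stay out, since they need no peroxisomes.
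5. I will express abundance in arbitrary units as (marker area / class standard area) × standard amount / mg protein, then subtract the corresponding unlabeled abundance.
6. I will call it rescue if the mutant's own PE value rises, and gauge its extent against wild type both with and without palmitate.
7. I will see whether other labeled ether PE species move with it. If palmitoyl diacyl PC grows while other PCs shrink, I will suspect a compositional shift before inhibition.
8. To test the later steps in the endoplasmic reticulum, I will replace the label with 20 µM batyl alcohol and read PE(O-40:7) and PC(O-40:6).

If I can obtain cells lacking all peroxisomal ABCD transporters, they should show no rescue. My write-up must say that this measures net incorporation and cannot reveal faulty fatty alcohol supply. The class difference is unexplained and thinly documented, so changing cells or fatty acid would mean rechecking both classes.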